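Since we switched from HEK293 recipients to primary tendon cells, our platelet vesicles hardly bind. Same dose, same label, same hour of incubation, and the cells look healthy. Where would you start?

I'd start with how the tendon cells were prepared. If they were recently trypsinized or released with collagenase, they may have lost binding proteins while still looking healthy. Give them 48 to 72 hours to recover and test them attached. For flow cytometry, try EDTA detachment, since trypsin afterward also strips bound vesicles.

If they were already rested and attached, consider these in order:

- They may simply bind less or take vesicles up more slowly. Try one, three and ten times your dose for 1, 4 and 24 hours.
- The readout may understate binding. Tendon cells are large, flat and often autofluorescent, so count puncta per cell against untreated cells, ideally in far red.
- Their medium or matrix may interfere. Serum can compete for binding, and dense matrix can trap vesicles, so use early passage cells at 60 to 70% confluence and a serum-free binding hour.

Run both cell types side by side with one vesicle aliquot, for an hour at 4°C and 37°C, including a dye-only control. Weak HEK293 signal implicates the prep. Similar cold binding with a gap at 37°C points to uptake, while a gap in the cold points to docking.

If docking stays low, try overnight pretreatment with 1 ng/mL IL-1β, which can raise adhesion molecules, provided an injury model suits your question. You could also try an hour of heparinase I and III on the cells at 37°C, since heparan sulfate can hinder docking on fibroblasts. It helps in other systems, so check the direction against mock-treated cells.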